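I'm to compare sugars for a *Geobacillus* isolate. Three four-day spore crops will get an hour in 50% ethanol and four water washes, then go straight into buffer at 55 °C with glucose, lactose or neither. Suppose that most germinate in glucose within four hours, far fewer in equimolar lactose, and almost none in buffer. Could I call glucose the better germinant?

These are pretreated spores, so I should consider whether preparation could hide a response. Routine temperature treatments, especially, can disable something fragile without changing a specimen's appearance, and I might then underrate lactose.

In *Geobacillus*, that collapse comes when ethanol is followed by heat activation at 100 °C, leaving germination at 5% or less, although either treatment works alone. My protocol has no such heating. The spores pass directly from washing to the ordinary assay temperature, with ethanol as their single activation.

So yes, glucose would be the better germinant for these spores under these conditions. I'll run the protocol as written, score 100–150 spores per sample, and report the ranking.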